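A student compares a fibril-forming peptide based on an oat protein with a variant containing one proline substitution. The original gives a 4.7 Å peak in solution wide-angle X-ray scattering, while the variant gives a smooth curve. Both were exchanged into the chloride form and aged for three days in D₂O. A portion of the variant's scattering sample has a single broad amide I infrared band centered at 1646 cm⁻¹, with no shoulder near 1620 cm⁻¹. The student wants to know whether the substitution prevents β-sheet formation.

Question 1. When would it be a mistake to infer loss of sheets from a missing 4.7 Å peak?

Answer. The inference fails when β-sheets remain but pack in a way that does not produce that reflection. Such samples may show a peak near 6 Å, tentatively attributed to stacking, and they retain a strong, narrow infrared band near 1620 cm⁻¹.

Question 2. Could that explain this variant?

Answer. No. Repacked sheets would still give their infrared band, and the variant has only the broad band typical of disordered chains. The spectrum comes from the scattering sample itself, so differences in concentration, acidity, counterion or age cannot account for it. The straightforward reading of the X-ray curve holds.

Question 3. How should the student finish the analysis?

Answer. The student should overlay the solvent-subtracted curves, label the original's peak as the strand spacing using d = 2π/q, and show the infrared spectrum beside them. The report can state that the proline variant is largely disordered and forms no detectable β-sheets under these conditions.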